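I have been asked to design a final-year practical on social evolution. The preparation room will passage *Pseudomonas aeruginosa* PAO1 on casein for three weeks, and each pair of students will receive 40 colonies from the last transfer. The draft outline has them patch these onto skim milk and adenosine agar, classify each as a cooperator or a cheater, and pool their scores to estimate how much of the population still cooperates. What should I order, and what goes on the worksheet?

The cooperator column is my problem. Under this regime rpoS mutants can make up roughly a quarter of the population, and they pass both tests in the outline. Yet they grow badly alone because they lack the secreted aminopeptidase PaAP, which a halo does not reveal. When rare they outgrow cooperators, presumably by using their neighbours' PaAP while avoiding the expense of the RpoS regulon. The class would be recording cheaters as cooperators.

So I need a third plate: ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as the sole nitrogen source.

In the first session, students will patch all 40 colonies onto all three media, beside the ancestor and its rpoS null mutant. They will read them after 24 hours at 37°C. The key line on the worksheet will say, "If growth on NAG is absent or marginal, record a presumptive rpoS mutant and leave it out of the cooperator total, whatever its halo."

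Partial mutants can slip through all three plates, so the next session will put the apparent cooperators into liquid NAG medium at an OD600 of 0.05 for 18 hours. Wild type goes above 1, nulls hardly move, and partial mutants can trail at around 0.2.

To finish, we will sequence rpoS from a few NAG failures. Students will grow those isolates for 24 hours in M9 with 1% caseinate as the only carbon source, alone and at 1:99 with a cooperator, using a few triple-positive isolates as controls. I must match partners for psdR beforehand, since its frequent loss speeds growth on casein. Poor growth alone, together with faster growth than the partner, confirms cheating.

I will order NAG and the null strain now, and budget three kinds of plate for every pair.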